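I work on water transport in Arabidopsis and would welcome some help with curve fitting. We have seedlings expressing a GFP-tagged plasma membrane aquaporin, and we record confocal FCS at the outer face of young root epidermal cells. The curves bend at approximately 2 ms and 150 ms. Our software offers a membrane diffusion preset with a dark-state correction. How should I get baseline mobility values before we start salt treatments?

That preset could absorb real motion into its dark state, because your focus includes cytoplasm where intact aquaporin may travel on internal membranes.

Instead, fit the sum of slow 2D and fast 3D diffusion, multiplied by a dark-state factor. Start that factor's time at 5–10 µs and hold it well below the fast diffusion time. Take surface mobility from the slow component.

This interpretation comes from animal receptors, so check it in a few roots by opening the pinhole to twice its diameter. A lengthened 2 ms decay supports diffusion. An unchanged one should be fitted as photophysics.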